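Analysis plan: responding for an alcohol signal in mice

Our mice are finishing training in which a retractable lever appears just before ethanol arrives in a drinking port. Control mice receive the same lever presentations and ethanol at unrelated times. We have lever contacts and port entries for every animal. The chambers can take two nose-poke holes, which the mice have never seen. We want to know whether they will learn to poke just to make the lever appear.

The usual approach relies on the first test, since extinction has affected it least, but that test can miss conditioned reinforcement by an ethanol cue. In rats, preference may appear only in some later sessions, and only in sign-trackers, the animals that engage the lever during training. We will therefore run four daily tests. The delay rests on one laboratory's work, and food cues elsewhere commonly succeed in one session with no habituation described, so we must check the timing in our mice.

On day 0, we will finish training and classify sign-trackers.

On day 1, we will replace the port with both holes and allow brief exploration without lever or ethanol. We will pilot the duration so that poking declines without stopping, and use the counts to balance side preferences when assigning the active hole. This habituation does not ensure a first-test effect.

On days 2 to 5, we will test without ethanol. Each of the first three active pokes will produce the lever for 2.5 seconds, followed by a variable-ratio 2 schedule. Inactive pokes will do nothing. Sessions will end 30 minutes after the first active poke, or at 60 minutes without one.

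Our estimate is (active − inactive pokes) in paired mice minus the same difference in unpaired mice. We will model group, hole and session together. The planned comparisons, corrected for multiple testing, are this estimate in each session and sign-trackers against other paired mice. Any claim of change will require a direct comparison between sessions.

We will plot both holes daily, since preference can emerge and fade. Contacts with the earned lever will count only as attraction, and correlations between sign-tracking and active pokes will be calculated within groups. We will not attribute a delay to exploration of the new holes, because that explanation is unproven and gradual learning also fits.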